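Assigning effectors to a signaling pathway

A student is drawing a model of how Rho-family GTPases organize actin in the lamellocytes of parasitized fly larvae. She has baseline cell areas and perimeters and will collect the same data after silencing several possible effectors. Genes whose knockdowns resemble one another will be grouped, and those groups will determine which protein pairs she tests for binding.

Grouping is meaningful only if each protein is actually depleted. Express the hairpins with Tep4-Gal4, a progenitor driver that remains active in lamellocytes. The obvious choice, atilla-Gal4, is later and weaker, so true effectors could appear irrelevant. Establish that frl, Rac2 or Cdc42 RNAi produces stellate cells while luciferase RNAi does not. WAVE and Arp2/3 cannot validate the assay, because their knockdown spares lamellocyte shape. Efficiency is untested for most targets, so before excluding an effector, confirm that its staining disappears from lamellocytes while adjacent plasmatocytes retain it.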